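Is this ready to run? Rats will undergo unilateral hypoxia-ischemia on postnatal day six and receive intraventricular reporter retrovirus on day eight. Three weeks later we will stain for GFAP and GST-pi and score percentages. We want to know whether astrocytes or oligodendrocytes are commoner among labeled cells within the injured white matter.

Most people would ask whether the cells will be old enough to classify, but three weeks is a suitable wait for those markers.

I also considered that your percentages rest on a total that the injury changes. This schedule labels fewer cells on the injured side, probably because infectable progenitors die even as stem cells expand. Between hemispheres, a larger share can therefore conceal a smaller number.

That error requires two different totals, though, and you have only one. Within each pup, both fates are divided by the same labeled population, so the fate with the higher percentage must have the higher count. Go ahead as written, and compare the two percentages animal by animal.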